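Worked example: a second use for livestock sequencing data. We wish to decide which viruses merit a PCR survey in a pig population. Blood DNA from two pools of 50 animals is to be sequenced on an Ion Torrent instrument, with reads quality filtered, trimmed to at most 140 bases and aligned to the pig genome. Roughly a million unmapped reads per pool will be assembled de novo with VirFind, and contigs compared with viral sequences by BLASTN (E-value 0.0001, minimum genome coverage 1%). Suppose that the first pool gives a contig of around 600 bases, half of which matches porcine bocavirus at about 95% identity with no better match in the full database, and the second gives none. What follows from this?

Let's draw the contig as a 600-base line and shade the 300 bases that match. At 95% identity we have about 285 agreeing positions, far beyond chance, covering roughly 6% of a bocavirus genome of about 5 kb. That comfortably clears our thresholds. With no better match in the full database, a pig sequence or an ancient, diverged viral insertion is a poor explanation.

Now we look at the unshaded half. Could the assembler have joined unrelated reads? It could, but a bad join would not manufacture 300 bases of bocavirus sequence. Our reads are at most 140 bases long, so at least three must contribute to the matching stretch. For misassembly to change our decision, that stretch itself would have to be spurious, which is very unlikely. We simply avoid trusting the other half when designing primers. Contamination is also conceivable, but a pig virus in pig blood is the more natural explanation unless the laboratory handles bocavirus material, and PCR on the original samples will check it.

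What about the empty second pool? We are sampling a tiny viral genome against an enormous host background, with each animal diluted among 50. Bocavirus also packages single-stranded DNA, which ordinary double-stranded library preparation recovers poorly, so we may mainly be seeing replicative forms. A low-level infection could easily leave too few reads to assemble. One contig versus none therefore tells us very little about any difference between the pools.

We conclude that porcine bocavirus DNA is very probably present in at least one animal in the first pool, and that the virus merits a PCR survey. We should place primers in conserved parts of the matching region, sequence some products, and test individuals from both pools. We cannot yet infer prevalence, disease or absence from the second pool.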